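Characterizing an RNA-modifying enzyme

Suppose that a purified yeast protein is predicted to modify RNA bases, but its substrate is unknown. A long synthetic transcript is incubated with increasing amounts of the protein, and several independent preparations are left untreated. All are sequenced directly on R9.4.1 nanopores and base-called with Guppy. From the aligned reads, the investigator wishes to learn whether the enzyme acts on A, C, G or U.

It is tempting to choose the base whose overall mismatch rate rises most. However, uridine, already the least accurately called base, can show the greatest rise when the altered residue is cytidine. Adenosine methylation may leave overall rates nearly flat. Removing a pooled background corrects neither problem.

Instead, give every position its own score:

Score = treated error rate − mean untreated error rate at that position.

Here, error rate means mismatches / (matches + mismatches). Set depth and noise limits from the variability of the untreated preparations. Order the positions by score, and compare the base composition of the upper 5% with that of the lower 5% and the entire transcript. A base enriched against both is the probable substrate. Vary the cutoff, particularly if the enzyme may act at few sites, and verify that untreated samples alone yield no such enrichment.

The procedure is not dependable for ribose 2′-O-methylation, and its generality is not established. Test it on the same transcript bearing known modifications before assigning an enzyme's function.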